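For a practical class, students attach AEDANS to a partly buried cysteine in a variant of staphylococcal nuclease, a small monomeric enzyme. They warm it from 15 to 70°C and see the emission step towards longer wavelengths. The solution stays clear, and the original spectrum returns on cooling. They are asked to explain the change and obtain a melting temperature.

The signal sums over all labelled species. In a complex, these would include bound and released subunit, and the free spectrum would need measuring because release can shift emission either way. This enzyme is monomeric, so a two-state model needs only folded and unfolded forms.

At a fixed wavelength, I = (1 − u)N + uU, where N and U are the extrapolated folded and unfolded baselines. Hence the unfolded fraction is u = (I − N)/(U − N). Take the melting temperature at u = 0.5, and read the red shift as ordinary exposure to water.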